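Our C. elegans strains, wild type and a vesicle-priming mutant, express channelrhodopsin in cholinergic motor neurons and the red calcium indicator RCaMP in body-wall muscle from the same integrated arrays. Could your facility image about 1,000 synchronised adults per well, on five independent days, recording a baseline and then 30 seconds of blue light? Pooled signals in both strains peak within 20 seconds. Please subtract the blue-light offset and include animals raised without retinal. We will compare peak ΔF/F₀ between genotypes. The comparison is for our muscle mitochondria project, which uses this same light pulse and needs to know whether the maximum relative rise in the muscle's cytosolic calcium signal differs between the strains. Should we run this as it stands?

Let's see what could make the peaks differ, or look alike, for the wrong reason. Blue light could leak into the red channel or provoke a response of its own in the worms. The offset subtraction handles the leak, and the animals raised without retinal show what happens without functional channelrhodopsin. Some red indicators also brighten under blue light, but RCaMP is largely free of that, and the same control would expose it.

Next, the worms will contract, which can distort fluorescence in a small region drawn over one muscle. Summing about 1,000 animals across a well largely removes that problem, because shortening mostly redistributes the indicator within the field. Synchronisation and shared arrays limit differences in stage and expression, and dividing by F₀ corrects for the amount of indicator. Resting calcium could still differ, which would matter for absolute concentrations, as would the indicator's nonlinearity. But you're asking about the relative rise in the signal.

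What about timing? A priming mutant might respond slowly, so a short recording could cut off its peak. Both strains peak within 20 seconds of a 30-second pulse, though, so you capture both maxima. Pooling gives the peak of the population response, which suits a comparison between strains under one shared stimulus, and five independent days supply the replication.

The more interesting worry is that this sort of assay usually stands in for transmitter release. That only works if the muscle responds equally in both strains, and a muscle that has had weak input all its life may compensate. Equal peaks wouldn't prove equal release, then. But your mitochondria project needs the response in the muscle itself, under this very pulse, and any compensation is part of that response. You are measuring the signal you care about in the right tissue with the right stimulus.

So yes, run it as it stands, and compare peak ΔF/F₀ between genotypes across the five days.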